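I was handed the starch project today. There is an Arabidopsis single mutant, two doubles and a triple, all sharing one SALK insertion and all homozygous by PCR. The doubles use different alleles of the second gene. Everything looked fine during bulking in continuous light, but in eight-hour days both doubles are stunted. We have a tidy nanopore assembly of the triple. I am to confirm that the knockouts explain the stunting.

The natural first move is to cite the triple's assembly for the whole family, since anything beside the insertion should travel with it. But linkage only preserves whichever version each parent had. If our stock was mixed, the doubles could carry a big duplication that the triple lacks, and neither the gels nor continuous light need have shown it. Their agreement does not help me, because both could have inherited it.

So I will look up the founder plants and get long reads for each remaining line from the seed used in short days. Each gets its own assembly. For all four, I will plot depth over the genome median for several hundred kilobases each way, looking for steps from 1 to 1.5 or 2, and use split reads to find the junctions. Any variant gets a breakpoint PCR and a cosegregation test.

I will also sow the parental stock in short days, score individuals, and start remaking a double with another allele of the shared gene. I have no good estimate of how likely trouble is. For now, only the triple's structure is known.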